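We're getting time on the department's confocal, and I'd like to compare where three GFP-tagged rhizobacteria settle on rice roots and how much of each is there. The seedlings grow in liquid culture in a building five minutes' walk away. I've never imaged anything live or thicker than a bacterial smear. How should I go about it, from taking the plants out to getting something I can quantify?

I'd image live roots at fixed positions, measure bacterial coverage, and use plate counts to back up the amounts. Spend the first session on practice plants and settings. Grow each strain separately, with uninoculated controls, and compare their brightness in culture, since GFP levels can differ.

Carry the seedlings over intact in their medium, in closed tubes inside a leakproof box at room temperature. Just before imaging, dip each root gently in sterile medium, the same way every time. If a strain clumps in culture, photograph a few of its roots before moving them and after the dip, since thick biofilms, as some Bacillus form, can shear off. If much is lost, treat that strain's coverage and counts as lower bounds. Mount each root in medium under a No. 1.5 coverslip, with double-sided tape or thicker spacers to prevent crushing. A coverslip-bottomed dish with an agarose pad over the root is easier on an inverted microscope. Image within about 20 minutes of mounting.

Find the root at 10x, then switch to 20x for coverage or 40x water immersion for single cells. Start with 488 nm excitation at low power, emission at 500 to 550 nm, a 1 Airy unit pinhole and a transmitted light channel. Rice autofluoresces, so check the uninoculated roots and add a red channel, where cell walls often show but GFP barely does. Avoid saturating the brightest strain, then keep the settings fixed. Take stacks through the outer 30 to 50 µm in 1 to 2 µm steps.

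Sample the tip, elongation zone, root hair zone and lateral root junctions on the same root type. Choose two or three fields per zone in transmitted light, so bright patches don't bias you. Aim for six plants per strain in each of three experiments, alternating strains during sessions.

In Fiji, make maximum projections of the raw files, outline the root, set a threshold using the controls, and measure the percentage of root area that is GFP positive. Average by plant and zone, since the plant is your replicate. Grind and plate sibling roots for CFU per gram, which also catches dim or deeply buried cells.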